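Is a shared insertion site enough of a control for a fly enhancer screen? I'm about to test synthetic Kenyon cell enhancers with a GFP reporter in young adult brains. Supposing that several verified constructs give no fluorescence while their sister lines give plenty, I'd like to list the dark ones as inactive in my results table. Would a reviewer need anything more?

That table could present unresolved lines as established failures. In this kind of screen, GFP-negative brains can be missing the Kenyon cell marker Dachshund as well, however well their sister lines perform. Stain your negatives for both, in the same batch as a positive line and the insertion-site stock. Examine the whole cluster, and redo the stain unless Dachshund appears in other neurons. When both signals are specifically absent, write "inconclusive" and consider retesting after an outcross. Enter "inactive at this stage" only for lines whose Kenyon cells and marker look normal.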